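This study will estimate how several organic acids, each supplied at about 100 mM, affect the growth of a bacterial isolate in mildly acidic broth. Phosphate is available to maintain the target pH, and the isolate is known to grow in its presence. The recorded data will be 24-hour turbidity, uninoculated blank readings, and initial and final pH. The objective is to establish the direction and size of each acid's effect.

Acid effects will be estimated separately at 0, 10, 50 and 100 mM phosphate, with acid-free controls and three independent cultures throughout. A single concentration would be inadequate because a buffer with no effect of its own can magnify or reverse an acid's effect. Existing evidence is too sparse to establish a safe concentration.

The primary model will fit blank-corrected turbidity to acid, phosphate level and acid × phosphate. We will examine the interaction first, and plot each treatment as a fraction of the acid-free control sharing its phosphate level.

The headline estimate will come from the least buffered condition that stays within 0.3 pH units of target, provided adjacent conditions give similar effects. Otherwise, estimates will be presented level by level with final pH, as drift is a competing explanation.

Ionic strength, I = ½Σcz² for all ions of molarity c and charge z, will be modeled separately because the treatments largely determine it. Separate sodium chloride controls will match each acid's ionic strength. An association will not be taken to exclude osmotic or phosphate-specific causes, and conclusions will apply only at the tested pH.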